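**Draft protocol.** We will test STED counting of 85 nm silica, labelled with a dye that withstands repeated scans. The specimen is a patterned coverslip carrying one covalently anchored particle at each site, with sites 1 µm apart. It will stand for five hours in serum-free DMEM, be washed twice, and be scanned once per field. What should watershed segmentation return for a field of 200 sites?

**Comments.** Bleaching is the obvious concern, but one scan is well within this dye's tolerance. The plan also takes each spot for one unit, which undercounts whenever units can congregate. Silica suspended in serum-free medium can do just that on cells, producing agglomerates that saturate detectors and cannot be split. This is why uptake counts call for serum and images of exposed cells.

Agglomeration, though, requires particles that are free to meet. These are bonded in place, at more than ten times the roughly 75 nm resolution, and the medium supplies no others. Expect close to 200 objects, and proceed as drafted.

1. Incubate in the stated medium and wash twice.
2. Acquire images with about 30 nm pixels.
3. Deconvolve, then apply an Otsu threshold and watershed.
4. Count each spot as one particle.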